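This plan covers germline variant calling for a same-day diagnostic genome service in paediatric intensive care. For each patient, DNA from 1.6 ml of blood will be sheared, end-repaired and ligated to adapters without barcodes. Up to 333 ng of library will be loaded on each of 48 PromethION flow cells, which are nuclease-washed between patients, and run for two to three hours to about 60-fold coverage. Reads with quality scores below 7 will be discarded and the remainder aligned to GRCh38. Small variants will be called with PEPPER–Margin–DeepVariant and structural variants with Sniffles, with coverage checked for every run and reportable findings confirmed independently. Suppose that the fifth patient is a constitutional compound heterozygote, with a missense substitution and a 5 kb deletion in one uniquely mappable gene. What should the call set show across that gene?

At 60-fold coverage, each haplotype contributes roughly 30 reads, and unique mappability means those reads should align reliably. The question is whether anything besides genotype separates this patient's data from what the callers expect.

One difference is that the fifth patient is sequenced on used flow cells. Without barcodes, surviving library from earlier patients would be counted as this patient's DNA. That error would not cancel against GRCh38, and a coverage check would not reveal it. Its size is therefore what matters. Nuclease washing typically leaves carryover of roughly a fraction of a percent, and older libraries have been digested repeatedly, so it does not build up appreciably over five patients. Even 1% would contribute only about 0.6 reads per site, against about 30 supporting each true allele. Contamination would need to reach very roughly 5–10% to generate troublesome false calls, and considerably more to hide a true heterozygous variant. Carryover could matter for low-level mosaicism, but these variants are constitutional.

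A second difference is that nanopore reads carry systematic errors that the reference does not share and that depth does not fully average away. These are mainly small indels in homopolymers, which a model matched to the chemistry and basecaller partly accounts for. They are unlikely to erase a well-supported substitution and cannot plausibly mimic a 5 kb gap.

The call set should therefore show both variants. DeepVariant should report a heterozygous missense substitution in about half the reads, and Sniffles a heterozygous deletion of about 5 kb, supported by gapped or split reads, with depth falling to about 30-fold inside it. Where reads or linked heterozygous sites bridge the two, they should phase in trans; otherwise, parental testing can establish phase. If the substitution lies within the deleted interval, it will be hemizygous and appear homozygous at about half depth.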